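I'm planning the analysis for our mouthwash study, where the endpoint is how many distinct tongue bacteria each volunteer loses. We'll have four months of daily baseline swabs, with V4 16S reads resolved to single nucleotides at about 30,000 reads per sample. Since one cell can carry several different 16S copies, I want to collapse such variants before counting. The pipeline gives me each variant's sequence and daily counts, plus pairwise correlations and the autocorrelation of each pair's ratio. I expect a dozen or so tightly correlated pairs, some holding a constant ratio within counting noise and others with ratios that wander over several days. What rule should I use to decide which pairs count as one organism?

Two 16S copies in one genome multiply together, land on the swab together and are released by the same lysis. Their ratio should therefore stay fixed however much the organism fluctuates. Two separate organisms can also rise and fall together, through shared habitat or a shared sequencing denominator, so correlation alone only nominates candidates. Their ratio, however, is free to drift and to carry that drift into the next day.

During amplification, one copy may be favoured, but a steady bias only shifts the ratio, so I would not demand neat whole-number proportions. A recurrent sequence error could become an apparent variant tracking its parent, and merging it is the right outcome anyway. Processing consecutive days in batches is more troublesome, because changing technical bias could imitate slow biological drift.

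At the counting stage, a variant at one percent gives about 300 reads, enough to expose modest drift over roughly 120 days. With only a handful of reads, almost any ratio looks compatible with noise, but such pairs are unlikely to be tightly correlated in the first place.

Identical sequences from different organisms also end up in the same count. That means two copies from one genome could wander in ratio whenever a neighbouring strain contributes one of them. Splitting the pair would treat each sequence as its own bacterium, and could score the loss of one organism twice.

Is a flat ratio any safer? Being free to drift does not oblige two species to drift measurably, particularly if they depend on each other or grow in the same clumps. I have no way to calculate how often that occurs, but each such merge would erase an organism from your endpoint.

The pipeline also gives you the sequences, which offer an independent test. Copies in one cell are usually nearly identical, and many tongue bacteria have sequenced genomes in which to look for them.

Take the correlated pairs as candidates, assign each variant taxonomically, and BLAST both against whole genomes. Merge those matching separate loci of one genome, whatever their autocorrelation. Keep apart those that each match a different taxon well and the other's genomes poorly, however steady they look. Close pairs never found together should be reported both merged and split, since the resident strain may be unsequenced. I trust the separations strongly and regard the merges as probable.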